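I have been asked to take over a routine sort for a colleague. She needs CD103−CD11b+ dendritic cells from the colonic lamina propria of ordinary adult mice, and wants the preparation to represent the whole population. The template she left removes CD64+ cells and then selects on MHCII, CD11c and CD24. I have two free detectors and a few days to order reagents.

Since this is colon, I expect around 30% of her gate to be CD14+. Some of those cells will be macrophages lacking CD64, F4/80, CD88 and CX3CR1, so the template would collect them. I could dump CD14, but then I would sacrifice true dendritic cells as well. My free detectors should go to CD14 and CD26. I will plot the pair within her gate, collect CD14−CD26+ and CD14+CD26+ cells, and leave out CD14+CD26− macrophages. Only one laboratory's work supports this, so I will check that my collected cells phagocytose weakly.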